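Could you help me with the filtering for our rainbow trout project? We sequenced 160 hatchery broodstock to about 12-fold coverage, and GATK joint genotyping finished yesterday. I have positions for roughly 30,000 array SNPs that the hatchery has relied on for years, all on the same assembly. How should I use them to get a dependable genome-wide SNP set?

First find out how those markers behaved in your reads. Extract them from the raw calls and drop any with QD < 2, FS > 60, MQ < 40 or SOR > 3. Then run variant quality score recalibration on the whole raw callset, with only the survivors as training and truth. A reliable array SNP can still map poorly, especially in duplicated trout regions. Left in, such sites teach the model to tolerate artifacts, and a 99.9% tranche lowers its threshold to keep them, letting many likely false SNPs through.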